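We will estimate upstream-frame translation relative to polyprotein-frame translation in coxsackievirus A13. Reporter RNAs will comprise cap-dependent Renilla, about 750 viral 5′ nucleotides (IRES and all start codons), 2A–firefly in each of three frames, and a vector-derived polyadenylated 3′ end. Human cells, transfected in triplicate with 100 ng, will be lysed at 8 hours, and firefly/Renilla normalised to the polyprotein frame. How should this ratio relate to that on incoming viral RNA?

The reporters end in vector sequence, so they lack the viral 3′ untranslated region, which can communicate with the IRES and affect how efficiently it works. To distort our result, however, that region would have to change which start codon a recruited ribosome chooses. An effect on overall recruitment or RNA stability would be shared by all three constructs and would cancel on normalising to the polyprotein frame. Start choice depends mainly on codon context, spacing and nearby IRES structure, all of which are retained in the 750 viral nucleotides. The reporters also have a poly(A) tail, which supports the main link between the two ends. We therefore have no good reason to expect the omission to shift the ratio appreciably.

We will read the normalised value as a reasonable estimate of relative frame use on incoming viral RNA. Like that RNA, the reporters enter the cytoplasm directly and are translated in cells not yet remodelled by viral proteases. Renilla corrects for delivery, and 2A releases essentially the same firefly enzyme from each frame, so the signals are comparable. With the polyprotein frame set to 1, an upstream-frame value of 0.1 would mean roughly one translation event in that frame for every ten in the polyprotein frame. Any frame with no open route from a start codon to firefly will indicate background. We expect approximately the same ratio on the genome at the start of infection.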